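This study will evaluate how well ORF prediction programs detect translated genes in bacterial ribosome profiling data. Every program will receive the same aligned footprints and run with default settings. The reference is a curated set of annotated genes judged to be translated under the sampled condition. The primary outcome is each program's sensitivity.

A gene will count as detected only if it and one same-strand prediction each cover at least 70% of the other:

`bedtools intersect -u -s -f 0.7 -r -a reference_cds.bed -b orfs.bed | wc -l`

Sensitivity is this count divided by the number of reference genes. A shared stop codon will not suffice, because some programs, notably Ribo-TISH, often report short nested fragments that end exactly where the gene does. Since 70% is a convention, we will also report 1% and 90%. A steep decline across thresholds will prompt inspection for truncated calls in a genome browser.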